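What does a purity figure actually measure? Immunologists use the surface protein CD66b to pull granulocytes out of blood cell preparations. In sepsis, some monocytic cells carry it too. They stick to the same beads, pass the same purity test, and contribute transcripts that are then credited to neutrophils.

Neurobiologists meet a similar difficulty. A surface profile that isolates glial progenitors from spinal cord yields mostly neurons from embryonic rat dorsal forebrain, however strictly it is applied. In both cases, a label has been taken somewhere it has additional owners, and measuring it again cannot reveal them.

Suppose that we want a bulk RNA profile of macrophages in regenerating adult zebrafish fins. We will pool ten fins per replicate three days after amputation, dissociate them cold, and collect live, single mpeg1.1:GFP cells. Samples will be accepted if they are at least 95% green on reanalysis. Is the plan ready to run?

Here GFP both chooses the cells and certifies the choice, as CD66b does in blood. In whole larvae, even at five days, it also collects metaphocytes, dendritic-like cells, NK-like cells and neutrophils, which transcribe mpeg1.1 themselves and survive autofluorescence gating. That doesn't establish the mixture in adult fin, but it gives reason to suspect that other cells' genes would enter the macrophage profile.

The plan therefore needs a pilot with independent evidence of identity. Sequence single green cells from regenerating fins, looking for separate populations marked by epcam, flt3, eomesa or mpx. If essentially all are macrophages, proceed. Otherwise, try adding a red mfap4 reporter, and adopt the double-positive gate only if those populations are depleted. Failing that, use single-cell sequencing throughout and sum macrophage counts per replicate.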